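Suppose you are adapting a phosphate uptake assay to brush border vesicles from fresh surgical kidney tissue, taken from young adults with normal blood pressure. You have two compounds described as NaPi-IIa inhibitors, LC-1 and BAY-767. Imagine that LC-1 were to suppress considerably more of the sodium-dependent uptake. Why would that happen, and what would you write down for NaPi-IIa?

**1. Would this be surprising?**

No. LC-1 outblocks BAY-767 by some 20–40 percentage points in vesicles from frozen kidneys of infants and of hypertensive adults in late middle age. Your tissue falls outside those groups, so keep both compounds instead of assuming it is exempt.

**2. Where would the difference come from?**

LC-1 inhibits NaPi-IIa, IIb and IIc, whereas BAY-767 is NaPi-IIa-selective. Human brush border contains NaPi-IIc, making NaPi-IIb/c the likely source. However, solubility limits dosing to 100 µM, and NaPi-IIa escaping BAY-767 is an untested possibility that could explain much of the difference.

**3. How should you proceed?**

Compare both compounds at 100 µM with vehicle, keeping DMSO at 1%. Use 10-second uptake (25°C, pH 7.4) in 125 mM NaCl minus that in 125 mM KCl. Record LC-1's percent inhibition as estimated SLC34 activity and BAY-767's, if it stays selective, as a floor for NaPi-IIa.

To attribute the difference, repeat this on vesicles from cells whose sole SLC34 transporter is human NaPi-IIa, subtracting background from non-expressing cells. If both block equally and almost fully, write "presumed NaPi-IIb/c". Otherwise, leave it unassigned.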